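A hasty analyst who finds a perfect mass match can draw the wrong bacterial cell wall peptide. A four-residue peptide that has lost its first alanine weighs exactly as much as an intact three-residue one. What removes the alanine is unknown, but breaking the peptide into fragments reveals which form is present.

Plant geneticists face a similar trap. In a plant with several related genomes, a PCR band of the right length seems to prove that an uninterrupted copy of a gene remains. Yet when insertions interrupt both copies, a related locus can supply that band, as sequencing reveals. In both cases, a shared size passes for identity.

**Exercise.**

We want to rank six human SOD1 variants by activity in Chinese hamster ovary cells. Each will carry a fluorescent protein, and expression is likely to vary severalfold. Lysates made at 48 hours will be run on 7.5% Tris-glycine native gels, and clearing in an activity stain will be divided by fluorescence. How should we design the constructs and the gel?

**Solution.** Gel position is being trusted as mass and length were, so any active neighbour will be counted as fusion. The hamster's own SOD1, like the related plant locus, comes with the sample and answers to the same assay. Any overlap should inflate the poorly expressed variants most, and could scramble the ranking.

Which tag avoids this has to be learned by experiment, because native mobility depends on charge and shape as well as mass. In mouse cells on this gel, SOD1-EGFP lies too near host SOD1 to quantify accurately, while SOD1-tdTomato resolves. Start with tdTomato, and reserve EGFP for microscopy and denaturing blots. Since hamster SOD1 may run differently, include untransfected cells and inactive G85R-tdTomato. Both should lack clearing wherever the fusions run. Otherwise, change the gel percentage or running time and test again.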